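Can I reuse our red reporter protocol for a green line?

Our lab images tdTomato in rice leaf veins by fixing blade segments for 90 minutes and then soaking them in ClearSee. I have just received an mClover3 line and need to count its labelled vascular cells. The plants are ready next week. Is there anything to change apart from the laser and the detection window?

Yes, change the fixation, or you may miss labelled cells. Ninety minutes protects tdTomato through ClearSee, but mClover3 needs both surface scraping and three hours. Draw a razor over the wet adaxial side two or three times, then put 5 mm segments in fresh 4% formaldehyde plus 0.1% Silwet L-77. Hold them under vacuum, venting five times to start and once every 15 minutes. The evidence is only qualitative, so check a cleared piece against its live neighbour. Colour is no guide, either: mNeonGreen survives poorly even after fixing overnight.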